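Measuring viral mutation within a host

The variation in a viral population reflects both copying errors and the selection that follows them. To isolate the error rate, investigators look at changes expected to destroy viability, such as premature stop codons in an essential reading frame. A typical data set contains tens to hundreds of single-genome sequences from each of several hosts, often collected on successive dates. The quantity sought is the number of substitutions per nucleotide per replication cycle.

The proper unit of counting is the mutation event. A tally of stop-bearing genomes measures this only if such genomes never reproduce. In vivo some do, probably because intact genomes sharing the cell provide the missing proteins. Tallying their descendants exaggerates the rate.

Begin by screening for host editing, which can create the same stop many times independently. Its signature is an excess of guanine-to-adenine changes at tryptophan codons in contexts favoured by APOBEC3. Where it occurs, estimate a separate rate for the target sites and combine their repeats only when common descent is supported.

At all other sites, identify single-base stops relative to each founder lineage's consensus, noting host, lineage, date, position and substitution. Bring together all dates for a host, and treat stops with the same position and substitution as one event. Matches in different hosts, or with clear origins in different founders, remain distinct. The number of events is N.

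Next, add up the possible stop-creating substitutions in every scored genome to obtain T. Identical genomes all contribute, since each could have revealed a new mutation. With equally likely substitutions, the rate is μ = 3N/T. Attach an exact binomial or Poisson interval.

Confirm that sampling is shallow enough. Among n genomes offering R such substitutions each, about R × n(n−1)/2 × (μ/3)² pairs match by chance. This is negligible for tens of genomes at ordinary error rates, but deep sequencing produces true recurrences that must not be combined automatically.

Finally, publish the repeats and the uncombined estimate. Persistence and shared linked changes outside hotspots indicate descent, while recurrence across many hosts suggests a hotspot or artifact. The adjustment has no fixed size and may be smaller than the sampling uncertainty. In the absence of hotspots, unrecognised inheritance and reverse transcription errors probably leave an upward bias, so a second estimator is a useful check.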